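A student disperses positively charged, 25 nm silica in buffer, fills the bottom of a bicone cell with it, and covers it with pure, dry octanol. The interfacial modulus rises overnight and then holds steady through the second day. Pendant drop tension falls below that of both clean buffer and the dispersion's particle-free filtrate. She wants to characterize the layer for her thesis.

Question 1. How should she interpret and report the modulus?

She should report the plateau as the modulus of an adsorbed film, in the usual way. Positive particles are attracted to the usually negative interface, and the lowered tension supports adsorption. The filtrate control argues against dissolved impurities as the cause.

Question 2. Could settled particles be producing her signal?

No, they could not. That problem arises when dense particles are dispersed in an upper oil, where absorbed water can make them aggregate and fall onto the interface. A bicone then registers sediment as film. Her silica is in the buffer underneath, so any aggregates sink away from the interface. She has no need for settling tests at different oil water contents or for discarding late readings.

Question 3. How should she finish the measurement?

She should confirm that the torque is well above the particle-free background and apply the normal correction for bulk drag. She can then run a frequency sweep at small strain, followed by an amplitude sweep to locate yielding, and repeat with fresh samples.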